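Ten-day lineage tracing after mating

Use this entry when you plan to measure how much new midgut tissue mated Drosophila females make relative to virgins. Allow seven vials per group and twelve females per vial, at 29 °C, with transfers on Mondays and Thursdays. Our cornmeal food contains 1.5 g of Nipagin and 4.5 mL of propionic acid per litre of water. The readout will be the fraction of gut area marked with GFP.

1. Inspect each food surface daily and log mucous film by group. Preservatives do not guarantee clean food: virgin vials repeatedly film over on one facility's cornmeal, malt and syrup recipe with these same doses. Film probably accelerates renewal, which would inflate the control GFP area.

2. Keep our recipe if both groups stay clear, since there is nothing to correct.

3. Otherwise, trace both groups on our food and on food with 3 g of Nipagin per litre of water, matching solvent. Both foods are needed because the higher dose, while usable, has no demonstrated advantage.

4. Score film, GFP area, survival and eggs per vial. Compare GFP in clear mated vials across foods to expose preservative effects.

5. Switch both groups if film and virgin GFP fall without side effects. If only the film changes, the baseline was probably sound.

6. If film stays or side effects arise, try fresh standard vials every one or two days for both groups, and recheck.

7. Rerun on film-free food any trace in which only virgins had film.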